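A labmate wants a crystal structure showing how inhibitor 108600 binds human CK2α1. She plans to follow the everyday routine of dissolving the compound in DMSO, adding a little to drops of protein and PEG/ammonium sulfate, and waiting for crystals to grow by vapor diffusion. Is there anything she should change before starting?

Yes, she should change the solvent. DMSO dissolves 108600, but in these drops the resulting stock brings heavy precipitate and no co-crystals, for reasons still unclear. A Cremophor-based stock gives thin, well-diffracting plates with the inhibitor bound in the ATP site. She should make the compound up at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, add 0.2 µl to every 2 µl drop of protein and reservoir, and leave the tray at 20 °C.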